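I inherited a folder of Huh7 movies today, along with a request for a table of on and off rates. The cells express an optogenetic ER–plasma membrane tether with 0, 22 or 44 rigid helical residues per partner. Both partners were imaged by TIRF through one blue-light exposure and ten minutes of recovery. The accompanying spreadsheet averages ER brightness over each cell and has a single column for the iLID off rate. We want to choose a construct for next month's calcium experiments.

One off rate will not describe these three. Although the photoswitch is shared, I should expect the longest spacer to form contacts fastest, grow the broadest islands, let go most slowly and stop highest above baseline. My instinct says that short arms keep partners concentrated and bound, but that predicts the wrong ranking. The size of the differences has to come from our cells.

First I need the geometry. At 0.15 nm per residue across both partners, the inserts add about 7 and 13 nm to the dimerizer's span. I will label the resulting gaps as estimates.

Next I will select cells with comparable expression and check the laser logs. An overexpressing cell could masquerade as a longer construct, and stronger illumination would hasten both rise and decay.

The brightness averages must go, since TIRF intensity changes with membrane separation. ER structures can also look like contacts, so I will segment the plasma membrane partner with a top-hat filter and Otsu threshold, removing intracellular puncta visible beforehand. I will tabulate area fraction, mean size and density, expecting size to differ much more than number.

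For onset I will fit A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is resting area fraction. For recovery I will restart the clock at light-off and fit A(t) = P + (A_peak − P)exp(−k_off·t), with P unconstrained. Each construct gets two half-times, each ln2/k, and a residual fraction, (P − A₀)/(A_peak − A₀).

Ten minutes worries me, because even spacer-free contacts take several minutes to halve. I will probably need longer movies, at non-activating wavelengths, to establish stable plateaus. Even then I cannot call them permanent. Any second exposure must wait for baseline.

For cycling I favor the short construct, but it may exclude STIM1, which matters for calcium entry. I will check STIM1 colocalization directly, since MAPPER would label the contacts at any of these spacings.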